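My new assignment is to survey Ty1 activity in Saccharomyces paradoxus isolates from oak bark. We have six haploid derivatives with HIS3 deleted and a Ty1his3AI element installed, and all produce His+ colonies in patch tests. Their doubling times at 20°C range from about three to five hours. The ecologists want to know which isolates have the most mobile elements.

The natural first move is to let all six saturate and plate them together. But in S. cerevisiae, early stationary cultures can yield apparent rates around a sixth of mid-exponential values, and regrowth lowers the His+ share with successive doublings. If my isolates suffer unequal losses, I could mistake those for differences in mobility.

I will therefore use growth curves to find a density at which all six are clearly exponential. Independent cultures, started from cells prepared at 30°C, will go to 20°C at 5,000 cells/mL. Reaching 10⁷ cells/mL takes about eleven doublings, so I should allow the lag plus 33 hours for the fastest isolate and the lag plus 55 hours for the slowest. Measured density will decide each harvest. Cells will go directly onto histidine-free and rich plates, and scarce events will call for bigger cultures.

I cannot assume that the bias is the same size in this species, so I will check the ranking at a second density. My report will list apparent rates alongside phase and doublings.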